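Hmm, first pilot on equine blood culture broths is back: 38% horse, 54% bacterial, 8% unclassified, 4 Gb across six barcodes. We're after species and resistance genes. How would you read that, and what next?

That's a usable pilot. You have about 2.2 Gb of bacterial sequence, or 360 Mb per barcode, which is roughly 70x for a 5 Mb genome and enough for both species and resistance genes. The horse fraction only costs you capacity, and 8% unclassified is ordinary, whether it means unassigned barcodes or unidentified reads.

Check each barcode next, since the average can hide a poor sample. Remove horse reads by mapping to EquCab3.0 with minimap2, assemble with Flye (in metagenome mode if mixed), polish with Medaka and run AMRFinderPlus. Aim for at least 30x per organism before trusting a gene's absence, and nearer 50x for point mutations. Confirm species from the assemblies, because read classifiers can confuse close relatives such as the equine Actinobacillus species.

Then compare the calls with culture and susceptibility results. If an expected gene is missing, search the raw reads, as assemblies can drop small plasmids. Treat traces of another barcode's dominant organism as possible crosstalk, and include a negative broth next time.

If all six have enough depth, keep the preparation as it is. If some fall short, sequence more of those or use the cultured isolate. I wouldn't add a step to remove horse cells, since it could give at most 1.6 times the bacterial data and may leave impurities that kill pores. That risk is uncertain for equine broths, so if horse DNA ever limits coverage, test depletion on split samples using separate flow cells and compare bacterial bases per hour.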